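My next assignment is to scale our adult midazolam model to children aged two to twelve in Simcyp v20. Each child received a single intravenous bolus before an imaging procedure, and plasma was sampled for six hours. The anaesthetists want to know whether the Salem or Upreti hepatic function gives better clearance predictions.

Does it matter that Salem comes with maturing gut CYP3A4 and Upreti with no gut ontogeny? It would for a swallowed drug with heavy intestinal extraction, such as tacrolimus, where AUC can be off about twofold. There I would vary the gut curve separately and check it against observations, since findings on the best curve are mixed. But these doses went into a vein, so there is no intestinal first pass. I'll simply switch hepatic profiles, keep the remaining defaults, and compare clearance errors and their trends with age.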